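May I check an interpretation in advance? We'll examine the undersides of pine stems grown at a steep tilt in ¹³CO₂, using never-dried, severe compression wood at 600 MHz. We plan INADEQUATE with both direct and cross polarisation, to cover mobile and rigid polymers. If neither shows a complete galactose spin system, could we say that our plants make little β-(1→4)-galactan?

Your two measurements share a requirement: both need lines distinct enough to follow from one carbon to the next. Two negatives add little when they can fail for the same reason. A component that is both restrained and irregular is disfavoured by a search for mobile material, and blurred among its neighbours in a search for rigid material.

That describes galactan in compression wood, undried or not. It moves too little to stand out under direct polarisation, while under cross polarisation its broad signals overlap cellulose. You should expect fragments in both spectra even from galactan-rich wood, so you would risk reporting a shortage that isn't there.

Test for it with cross-polarisation proton-driven spin diffusion, using 30 ms mixing to connect carbons mainly within one residue. Measure the upper, opposite wood in the same way. Extract slices at 78.5 ppm for 4-linked galactose C4 and 69.5 ppm for terminal C4, and subtract opposite from compression wood, trying several scalings around the one that cancels cellulose at 89 ppm. Look for a complete, stable galactose pattern, and base any statement about amounts on sugar analysis of separate material.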